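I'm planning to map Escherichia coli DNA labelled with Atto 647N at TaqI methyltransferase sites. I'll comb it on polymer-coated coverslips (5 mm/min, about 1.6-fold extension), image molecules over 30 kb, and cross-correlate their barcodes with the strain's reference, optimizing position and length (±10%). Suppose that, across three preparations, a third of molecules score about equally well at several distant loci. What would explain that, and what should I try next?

I first want to know how much information one barcode holds. TCGA occurs roughly every 300 bases, giving about 100 sites in 30 kb. At 1.6-fold extension, that molecule is about 16 µm long, and 300 nm resolution spans about 550 bases. Neighbouring sites blur together, leaving roughly 50 independent intensity values.

Against that, I am searching 4.6 Mb in two orientations and perhaps ten distinguishable stretches, or a few hundred thousand alignments. Chance correlations have a standard deviation near 0.14, so the best false matches could reach roughly 0.6. Incomplete labelling, variable dye brightness and uneven stretching could easily pull a true match down to that level. At 60 kb, the chance ceiling falls to roughly 0.45.

Could genuine repeats explain it? The seven ribosomal operons are only about 5 kb each and insertion sequences about 1 kb, so a 30 kb molecule nearly always includes ample unique sequence. They should not make a third ambiguous. Overlapping Dam methylation affects only a small minority of target adenines, so that is also too little.

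My likeliest explanation is therefore that short, imperfectly labelled barcodes carry too little information to beat chance matches. I would plot the gap between best and second-best scores against length and label density, expecting ties among the shortest and sparsest molecules. Then I would prepare longer DNA in agarose plugs, aiming above 60 to 100 kb, and use lambda DNA to check labelling and calibrate stretch, narrowing the ±10% search if justified. Remaining ties should stay unassigned.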